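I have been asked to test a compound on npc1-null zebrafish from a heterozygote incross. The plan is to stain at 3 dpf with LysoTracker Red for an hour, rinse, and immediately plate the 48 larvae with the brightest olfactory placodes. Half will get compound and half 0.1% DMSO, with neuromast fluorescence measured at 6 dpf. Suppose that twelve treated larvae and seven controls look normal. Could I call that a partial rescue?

Everything rests on the identity of those larvae, and I would be assigning it the moment labelling ends. If a label enters everyone and the real difference lies in its persistence, selection at that moment is weak. Unaffected individuals get in, and at the end of the experiment they are indistinguishable from cured ones.

There are three healthy siblings for each mutant in my dish. Seven normal-looking controls would itself suggest that many had slipped through, and twelve against seven could simply reflect how they fell between the groups. I might credit the compound with fixing fish that never had the disease. Without genotypes, I couldn't claim any rescue.

The selection has to use dye retention, because newly stained mutants have only a slight edge in brightness at 3 dpf. Their placodes stay lit for hours while those of siblings dim, probably because mutants have more lysosomal space. After the hour in 1 µM dye and three rinses, I will give the larvae two hours in plain egg water, dark and at 28.5°C. Once wild types stained alongside have faded, I will plate only larvae with strongly fluorescent placodes, expecting about a quarter of the clutch. Any that look rescued at 6 dpf will be genotyped.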